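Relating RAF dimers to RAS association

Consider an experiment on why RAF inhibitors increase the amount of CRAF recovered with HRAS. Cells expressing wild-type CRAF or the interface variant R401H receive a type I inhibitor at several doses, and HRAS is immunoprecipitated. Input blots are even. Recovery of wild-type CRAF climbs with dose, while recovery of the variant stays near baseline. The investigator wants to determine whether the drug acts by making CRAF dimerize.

Measure the inhibitor's affinity for the variant before drawing any conclusion about dimers. Substitutions outside the pocket can loosen drug binding, probably through conformational coupling, and an unoccupied kinase gives the same blank lane as one that needs a partner. The equivalent BRAF substitution can weaken type I binding about fivefold. That estimate has a narrow basis and cannot be transferred to CRAF.

For every inhibitor, displace a fluorescent ATP-site tracer from both purified kinase domains. Obtain Ki from IC50 / (1 + [tracer]/tracer Kd), with a separately measured tracer Kd for each protein and negligible ligand depletion. Then assay dimerization in cells over the immunoprecipitation doses, widening the range if affinity has fallen. Compare absolute amplitudes and the fold changes in Ki, dimerization EC50 and association EC50.

Lost association supports dependence when binding survives and dimers do not. If binding weakens, the result remains confounded unless comparable cellular occupancy is demonstrated. Retained association is likewise uninformative while dimers persist. Without a variant that satisfies both conditions, the question stays unanswered.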